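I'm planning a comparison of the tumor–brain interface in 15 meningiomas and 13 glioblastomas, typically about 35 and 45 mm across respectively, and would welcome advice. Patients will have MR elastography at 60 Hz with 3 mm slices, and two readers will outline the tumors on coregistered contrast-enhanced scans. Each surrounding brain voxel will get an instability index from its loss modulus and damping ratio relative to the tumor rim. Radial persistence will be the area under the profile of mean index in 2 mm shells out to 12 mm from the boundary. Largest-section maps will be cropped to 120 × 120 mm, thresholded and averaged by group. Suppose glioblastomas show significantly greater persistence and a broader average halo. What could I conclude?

The first thing to consider is whether the glioblastomas' larger size could produce both findings, since you are measuring on fixed millimeter scales.

For persistence, the geometry gives them no real advantage. Your shells start at each tumor's own boundary, and you take the mean within each. A larger tumor puts more voxels in a shell, but that does not raise the mean. If the index fell off identically with distance around 35 and 45 mm tumors, their persistence would be the same. Size would have to act through a real effect on the tissue, such as greater compression, which would bear on the cause of the difference. Including diameter as a covariate would help assess that.

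The averaged maps are more sensitive to size. Both tumor types fit comfortably in the crop, but their typical radii are 17.5 and 22.5 mm. An identical 6 mm band would therefore form a ring 10 mm wider overall around a glioblastoma, with roughly a quarter more area. Averaging tumors of varied sizes and shapes also smears the ring, so its apparent breadth is a poor measure of thickness in any patient. Neither effect, however, can generate the persistence result.

You could conclude that, in this cohort, the rim-referenced instability index is higher overall across the surrounding 12 mm of brain in glioblastomas than in meningiomas. If the profiles stay separated in the outer shells, you can also say that the elevation reaches farther from the boundary. That is compatible with infiltration, edema or mass effect, without distinguishing among them. Rest the claim on the shell profiles, and use the average halo as an illustration.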